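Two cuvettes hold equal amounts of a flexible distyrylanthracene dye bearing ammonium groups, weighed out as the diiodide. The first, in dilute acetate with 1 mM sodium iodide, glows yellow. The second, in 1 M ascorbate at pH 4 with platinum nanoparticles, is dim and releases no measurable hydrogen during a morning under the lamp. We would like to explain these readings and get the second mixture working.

Emission and photochemistry both compete with molecular motion, so both require packed dye. Packing requires charge-diffuse anions at the headgroups. At 0.1 mM dye, the salt contributes only 0.2 mM iodide, which molar ascorbate probably displaces, dissolving the aggregates despite the higher ionic strength.

It follows that you must restore iodide, which platinum tolerates. Titrate it into the ascorbate mixture until emission plateaus, expecting around 25 mM, then confirm particles and measure hydrogen. Precipitate quickly, since annealing can cut activity roughly tenfold. These figures cover one dye family, so check yours.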